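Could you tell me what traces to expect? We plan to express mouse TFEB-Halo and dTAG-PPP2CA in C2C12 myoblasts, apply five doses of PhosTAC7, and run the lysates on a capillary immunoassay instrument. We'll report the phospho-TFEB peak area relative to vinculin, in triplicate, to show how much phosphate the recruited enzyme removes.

Your peak counts phosphorylated molecules without counting the pool they belong to. Whenever a drug latches onto its target, that pool may shrink, and the peak shrinks with it.

I suspect you'll see smaller peaks at an unchanged position, which vinculin normalisation would let you misread as enzyme activity. In U2OS cells, chloroalkanes such as PhosTAC7 cause dose-dependent loss of TFEB-Halo with no detectable dephosphorylation. Nobody has established why, so your myoblasts could differ.

To find out, add total TFEB capillaries and integrate the whole broad peak. Divide total by vinculin for abundance, and phospho by total for phosphorylation. Compare active PPP2CA with H118Q and dTAG alone, since loss in all three implicates the compound. If loss is all you get, retag TFEB with bromoTAG. Non-covalent BDPIC gives rapid dephosphorylation by the same enzyme in the human cells, so test it in yours at 100 nM for two hours.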